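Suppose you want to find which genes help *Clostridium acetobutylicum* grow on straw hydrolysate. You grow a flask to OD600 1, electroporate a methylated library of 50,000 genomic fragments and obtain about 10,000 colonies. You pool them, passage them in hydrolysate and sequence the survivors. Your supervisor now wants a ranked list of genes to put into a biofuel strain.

That ranking would miss most candidates, because at least four fifths of your fragments never entered the competition. Repeat the transformation with younger cells. Collect them at OD600 0.2–0.25, grow five times as much culture to compensate, and wash twice in cold anaerobic buffer. Preparations of this kind can turn thousands of transformants per microgram into millions. The evidence is thin, however, and success varies among labs, so measure your own yield with a replicating plasmid. Then confirm that the starting pool covers the library before you rank anything.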